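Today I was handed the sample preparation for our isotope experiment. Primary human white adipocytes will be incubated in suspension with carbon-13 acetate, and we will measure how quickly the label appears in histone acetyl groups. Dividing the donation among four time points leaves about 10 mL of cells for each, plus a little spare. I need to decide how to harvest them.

These cells are almost entirely fat, so I have hardly any cytoplasm to get rid of. Preparing nuclei out of habit could halve my material, or worse.

I'll Dounce each drained sample directly in 0.33 M sulfuric acid, then skim the oil after a gentle spin. Pellet and liquid stay together for two hours of cold rotation. An hour at 100,000 × g gives me a supernatant to precipitate with 25% trichloroacetic acid.

This isn't widely validated, so I'll first use the spare cells to blot H3 before and after extraction, matching cell equivalents.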